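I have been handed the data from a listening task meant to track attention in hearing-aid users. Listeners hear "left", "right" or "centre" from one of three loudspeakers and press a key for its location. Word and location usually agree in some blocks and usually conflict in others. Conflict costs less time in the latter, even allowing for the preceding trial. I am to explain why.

Hearing "left" should retrieve whichever response it last received, even several trials ago. That especially helps agreeing trials in mostly agreeing blocks, and preceding-trial covariates cannot reach that far.

Before exclusions, I'll locate each word's last occurrence within listener and block, coding +0.5 if that response is required now and −0.5 otherwise. I'll fit the multilevel congruency-by-block model with and without this code on identical trials. If the interaction disappears, retrieval suffices without control or accumulated learning. Findings elsewhere are mixed, so I must test it here.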